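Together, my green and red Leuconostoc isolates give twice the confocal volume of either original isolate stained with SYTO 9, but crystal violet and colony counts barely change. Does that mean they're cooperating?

Not on that evidence. My best bet is that the doubling comes from the measurement, since you're comparing fluorescent reporters in the mixture with SYTO 9 in the originals. Your other two assays can't settle it, because both can miss a change in architecture.

The likeliest culprit is counting the same cells twice. If you add the green and red volumes, bleed-through or blur between neighbouring cells puts the same voxels in both. Check your existing stacks by merging the two masks and counting each voxel once. If the excess disappears, you have your explanation. Then image each tagged strain alone in both channels, and if either appears in the wrong one, scan sequentially and narrow the detection windows.

Next is the difference in labelling. SYTO 9 stains nucleic acids and can be weak deep in a biofilm, while fluorescent proteins fill the cytoplasm, so they can give quite different volumes after thresholding. A reporter construct may also make one isolate clump while leaving another unchanged. Compare each tagged strain's architecture with its parent's using the same far-red stain, and swap or replace any reporter that alters it. The quickest independent test of the doubling is to grow the untagged originals alone and together, stain them all with SYTO 9, and analyse them identically.

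If the increase survives, the mixture may be more loosely packed, or the other assays may be missing something. Leuconostoc chains and clumps plate as single colonies, especially when sucrose promotes dextran production, so check dispersal under the microscope. Crystal violet washes can also remove loose growth, and strong readings need diluting into the linear range.

To test cooperation itself, grow each tagged strain alone and in a 1:1 mixture at the same total inoculum, with about three wells per condition on three separate days. Add half-inoculum monocultures to match each strain's starting number in the mixture, and count green and red colonies separately. Both reaching higher numbers with a partner would support mutual benefit, whereas one rising as the other falls suggests competition or exploitation.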